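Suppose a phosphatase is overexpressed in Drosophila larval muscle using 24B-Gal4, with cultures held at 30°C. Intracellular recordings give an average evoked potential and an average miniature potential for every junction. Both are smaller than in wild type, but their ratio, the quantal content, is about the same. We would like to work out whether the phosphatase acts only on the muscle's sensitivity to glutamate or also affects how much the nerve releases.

Use heterozygous driver larvae from the same incubator as the reference, and confirm any release defect at 25°C. The reason follows from how the signal is built.

Ignoring nonlinear summation, the wild-type evoked potential is E = an, where a is quantal size and n is quantal content. The driver multiplies a by a factor d, and the nerve compensates by releasing n/d quanta. At 30°C, d can be roughly two thirds, which gives 1.5n. Few drivers have been characterized, so estimate d yourself against wild type.

A transgene that abolishes compensation returns release to n. Release has fallen by a third yet equals the wild-type value, so requiring a difference from both controls rejects a real effect.

Dividing by the driver values cancels d. Call the resulting size ratio m and the content ratio q, so that the relative evoked potential is mq. For m below 1, full compensation gives q ≈ 1/m, whereas q ≤ 1 means nothing was added.

Finally, q depends on temperature, because heat combined with impaired receptors can halt compensation. Blame the phosphatase only if the failure survives cooling, with expression verified and a comparable receptor impairment still compensated.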